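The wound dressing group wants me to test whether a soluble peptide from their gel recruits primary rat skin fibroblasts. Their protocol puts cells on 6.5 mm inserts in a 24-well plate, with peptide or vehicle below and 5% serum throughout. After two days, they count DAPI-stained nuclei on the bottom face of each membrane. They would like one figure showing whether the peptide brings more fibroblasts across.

Where could a recruited fibroblast be after two days? It might be hanging under the membrane, floating in the lower medium or sitting on the plastic. Their protocol sees only the first place. If the peptide weakens adhesion, it could fill the other two without changing the nuclear count.

Evidence for this loss is limited and comes from carcinoma cells, so I cannot assume its size in fibroblasts. I will measure it in both groups.

After easing out the inserts, I will centrifuge the lower medium for a live count, fix the plastic with 70% ethanol, wash it gently twice in PBS and read about eight random fields at 100×. Cells per cm² times 1.9 gives the floor total, while the membrane density needs multiplying by 0.33.

The figure should have stacked bars, with retained cells, U, beneath settled plus floating cells, D. Bar height then estimates crossing, and D/(U + D) shows what their protocol misses. If that is negligible throughout, they can keep their routine.

The peptide might also affect growth or survival, so I will check viability and repeat under nonlethal mitomycin C arrest.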